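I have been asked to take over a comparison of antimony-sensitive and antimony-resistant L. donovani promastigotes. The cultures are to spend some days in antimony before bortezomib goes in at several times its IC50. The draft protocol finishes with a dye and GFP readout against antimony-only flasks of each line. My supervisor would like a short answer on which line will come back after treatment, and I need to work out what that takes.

Anyone's first instinct would be to back the line with the better viability score. Here that can be backwards: the sensitive line looks healthy but mostly stays dormant or otherwise fails to regrow for three weeks, while the seemingly dead resistant line returns. I need independent flasks for each line, dose and schedule, plus controls, washed into drug-free medium and checked weekly for swimming promastigotes. Negatives get six to eight weeks in case they are just slow. My answer will be flasks regrown over flasks washed, at day 21 and at the final check.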